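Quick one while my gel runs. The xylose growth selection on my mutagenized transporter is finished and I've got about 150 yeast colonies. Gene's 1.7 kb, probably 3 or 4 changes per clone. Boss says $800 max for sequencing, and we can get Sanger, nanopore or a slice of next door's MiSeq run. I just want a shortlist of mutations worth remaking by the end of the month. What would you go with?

I'd use nanopore on your best 35 or so, plus four random unselected library clones. Rank the colonies by spotting on xylose beside the parent, PCR the gene from the fastest growers and the four controls, and send the amplicons individually. At roughly $15 each, that's $585, takes days and keeps each clone's mutations linked. Sanger needs two or three reads per clone, and pooled MiSeq loses that linkage.

Set aside changes also found in the controls, since a minor template variant or early PCR error can dominate a library before selection. Shortlist five to ten others, favoring positions hit in different backgrounds and counting identical clones once. If everything grows equally well, pooled MiSeq against the unselected library is a good alternative for ranking by enrichment.

Before remaking anything, rescue the top plasmids and retransform fresh yeast, since host mutations can also improve xylose growth.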